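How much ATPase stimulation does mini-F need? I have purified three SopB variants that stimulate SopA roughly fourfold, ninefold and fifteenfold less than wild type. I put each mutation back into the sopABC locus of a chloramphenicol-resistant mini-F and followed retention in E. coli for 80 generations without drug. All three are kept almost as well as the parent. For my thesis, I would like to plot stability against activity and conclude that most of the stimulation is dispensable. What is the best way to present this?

Best answer: Flat retention curves like yours can arise when the Sop proteins are made from the plasmid that carries sopC. This cis arrangement tolerates substantial defects, even with a constitutive promoter. Supplying the proteins from another plasmid, in trans, can turn a barely visible effect into a loss rate hundreds of times that of wild type. Local synthesis may help loading, but expression levels also differ, so the reason is unsettled.

Run the trans assay before drawing your conclusion.

1. Make a test mini-F that keeps sopC but lacks sopA, sopB and any killing system.
2. Clone the entire sopAB operon, once per allele, into a compatible low-copy vector. Start with a pSC101 replicon, a lac promoter, a host without Lac repressor and minimal glycerol medium.
3. Try wild type and empty vector first, and adjust expression until wild type fully stabilizes the test plasmid. Merely matching native protein levels can leave stabilization poor and mutant effects small.
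4. Grow with selection for the supply vector only. Calculate L = 1 − (Fₙ/F₀)^(1/n), where F is the fraction carrying the test plasmid and n counts generations. Sample early, since 5% loss halves F in about fourteen generations.
5. Report L(mutant)/L(wild type), with the empty-vector rate as the ceiling. Plot loss against wild-type activity divided by mutant activity.
6. Show your existing native-locus measurements alongside.

Before blaming ATPase stimulation, confirm similar protein levels and copy numbers, and intact DNA binding, SopA binding and self-association. Fluorescently labelled plasmids offer an independent check, because fewer, brighter foci at unchanged copy number indicate clustering.

Your present data show what the natural system tolerates. The new data will rank alleles under sensitized conditions, without estimating natural loss rates. Neither sets a minimum activity in cells, where deficits may differ from those of purified proteins.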